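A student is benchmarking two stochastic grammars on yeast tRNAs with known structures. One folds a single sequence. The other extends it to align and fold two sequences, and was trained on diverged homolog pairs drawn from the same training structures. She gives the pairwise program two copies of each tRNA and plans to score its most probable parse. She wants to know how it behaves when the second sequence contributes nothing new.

Question 1. Should the two programs score equally?

Answer. She should not assume so. Sensitivity, the fraction of reference pairs found, will probably hold steady. Positive predictive value (PPV), the fraction of predictions that are right, may fall by as much as ten points or so. The likely, though unproven, reason is that training links conservation to pairing, and copies are conserved throughout.

Question 2. How can she tell whether her model does this?

Answer. She should compare sensitivity/PPV between programs. If it rises with copies while sensitivity stays level, the additional pairs are buying nothing. From the emission parameters, she can also compute P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]. A value above one suggests that identity favors pairing, though transitions matter too. Checking is worthwhile because grammars may differ.

Question 3. How should she fold a new tRNA?

Answer. She should pair it with a homolog of roughly 55–80% identity, which can improve both measures. If she has only exact copies, she should fold it alone.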